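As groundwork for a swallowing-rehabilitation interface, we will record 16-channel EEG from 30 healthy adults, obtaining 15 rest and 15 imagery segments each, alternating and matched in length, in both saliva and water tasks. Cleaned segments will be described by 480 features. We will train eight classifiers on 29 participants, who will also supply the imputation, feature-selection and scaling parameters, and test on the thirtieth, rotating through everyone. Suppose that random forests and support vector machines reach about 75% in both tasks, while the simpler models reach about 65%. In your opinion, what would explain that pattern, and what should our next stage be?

The important detail is that imputation, feature selection and scaling are all learned from the 29 training participants. With 480 features and only 30 people, one might suspect that the models are finding chance patterns. They can certainly fit noise in training, but that noise would not predict the labels of someone who played no part in building the model. Meaningless labels would give about 50% here.

Each task also provides 900 balanced test segments. Chance variation would be roughly two percentage points if they were independent, and somewhat more given clustering within people. Neither that nor choosing the best of eight classifiers plausibly accounts for 75%.

The pattern therefore indicates a difference between rest and imagery that transfers across people. The simpler models capture part of it. Random forests and support vector machines probably gain by coping better with many noisy, correlated features and, where the model allows, by using nonlinear combinations of them. Similar accuracy in both tasks suggests that water offers little advantage, making saliva the practical choice for people at risk of aspiration.

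The next stage should be to fix one of the better pipelines and test it in real time on new participants, measuring false activations, response delay and the benefit of brief individual calibration. One error in four is a reasonable starting point for feedback training. A pilot in patients with dysphagia should follow, since their signals may differ from those of healthy adults.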